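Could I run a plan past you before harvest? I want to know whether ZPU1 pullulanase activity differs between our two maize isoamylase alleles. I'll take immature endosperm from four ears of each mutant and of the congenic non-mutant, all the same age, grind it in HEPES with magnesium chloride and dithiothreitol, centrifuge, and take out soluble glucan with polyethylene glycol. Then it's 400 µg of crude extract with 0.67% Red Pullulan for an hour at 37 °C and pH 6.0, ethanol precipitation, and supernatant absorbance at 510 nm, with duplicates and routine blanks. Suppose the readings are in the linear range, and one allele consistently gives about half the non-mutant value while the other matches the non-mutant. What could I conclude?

Red Pullulan assays were designed for microbial pullulanase preparations and cereal extracts such as malt. They rely on pullulanase being the only enzyme that releases ethanol-soluble dyed fragments, and on little competing substrate being present. Maize endosperm meets the first condition, because isoamylase and the ordinary amylases do essentially nothing to pullulan, leaving ZPU1 as the relevant enzyme.

The second condition deserves attention because isoamylase mutants accumulate phytoglycogen, which could compete with the substrate in an allele-dependent way. The polyethylene glycol step addresses this. Some ZPU1 could leave with the precipitated glucan, but explaining the result would require losing about half of it in just one genotype. That is possible but not the likeliest reading, and assaying a resuspended pellet would check it. Differences in oxidation state are also an unlikely explanation, since all extracts receive dithiothreitol.

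The supported conclusion is that the alleles differ: one lowers extractable ZPU1 activity per unit protein by about half at this developmental stage, while the other has no detectable effect. In congenic material, this indicates an allele-specific secondary effect of the isoamylase mutation on pullulanase. It does not distinguish less ZPU1 protein from less active protein, which an immunoblot would help resolve.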